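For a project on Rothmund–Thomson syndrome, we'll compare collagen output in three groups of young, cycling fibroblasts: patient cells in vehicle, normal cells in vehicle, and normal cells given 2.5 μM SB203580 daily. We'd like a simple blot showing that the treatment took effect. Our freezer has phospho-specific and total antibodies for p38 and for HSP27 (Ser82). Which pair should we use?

With a disease strain in the design, I'd first ask whose cells have to report the inhibition, since a site that several kinases share can follow a drug in one background and ignore it in another. Treated Rothmund–Thomson fibroblasts can keep their phospho-HSP27 even with p38 blocked, by an unknown mechanism, and so need checking by loss of the activated MK2 band.

But your patient cells never receive the drug. The only inhibition you must demonstrate is in young normal fibroblasts, where SB203580 does lower phospho-HSP27.

Use the HSP27 pair. The p38 pair wouldn't answer the question, because the compound stops the enzyme working without necessarily stopping its phosphorylation. Load the normal vehicle and drug lysates next to each other, and look for a weaker Ser82 signal relative to total HSP27 in the treated lane.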